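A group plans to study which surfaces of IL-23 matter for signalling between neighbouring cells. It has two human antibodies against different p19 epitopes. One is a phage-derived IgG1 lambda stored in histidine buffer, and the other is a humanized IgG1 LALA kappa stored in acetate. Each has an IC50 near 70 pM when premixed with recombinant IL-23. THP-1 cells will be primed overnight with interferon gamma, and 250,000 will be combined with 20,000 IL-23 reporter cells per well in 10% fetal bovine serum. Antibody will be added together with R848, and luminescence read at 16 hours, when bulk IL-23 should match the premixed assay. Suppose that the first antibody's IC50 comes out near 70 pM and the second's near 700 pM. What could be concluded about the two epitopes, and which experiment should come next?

My first thought is that the first epitope matters more when IL-23 passes between neighbours. But that requires the antibodies to be equivalent apart from where they bind, so I need to examine their other differences.

Histidine and acetate should be diluted to irrelevance at these concentrations. Light chain class and discovery method offer no direct mechanism. Matched bulk IL-23 argues against simple ligand excess, although concentrations near secreting cells could be higher. Association rates could differ, since premixing conceals slow binding, and native IL-23 could differ from recombinant. I cannot exclude either.

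The Fc difference, however, has a specific partner in this culture. Interferon gamma raises the high-affinity receptor CD64 on THP-1 cells. Ordinary human IgG1 binds it, LALA greatly weakens that binding, and fetal bovine serum supplies little competing IgG. The first antibody could therefore collect on the very cells secreting IL-23, capturing or clearing it before it reaches a reporter.

Does its unchanged IC50 argue against that? Not decisively. Both antibodies might lose potency against freshly secreted cytokine, with receptor binding restoring only the first. The apparently well-behaved antibody could be the one receiving help.

I would thus conclude only that the antibodies differ 700/70 = 10-fold in this coculture, with nothing yet attributable to their epitopes. Mapping the epitopes would leave that ambiguity intact. Fc blockade would be quicker than recloning, but could be incomplete or alter THP-1 activation.

My next experiment would be to make the first antibody as a LALA variant and titrate it beside both originals in the premixed and coculture assays. I expect, with moderate confidence, that its coculture IC50 will move towards 700 pM while its premixed potency holds. If the gap persists, I would compare association rates before crediting the epitope.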